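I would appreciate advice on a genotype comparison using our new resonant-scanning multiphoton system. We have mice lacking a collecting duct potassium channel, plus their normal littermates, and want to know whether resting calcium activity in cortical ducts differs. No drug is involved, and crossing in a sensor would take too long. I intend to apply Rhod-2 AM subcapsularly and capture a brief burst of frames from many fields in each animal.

Fix the labelling first, because a faster scanner cannot detect absent dye. Subcapsular application favours proximal tubules so strongly that collecting ducts stay virtually blank, even if you add a transport blocker. Both genotypes would seem silent.

Use tubular or interstitial micropuncture. With the kidney steadied, identify distal segments by their delayed tracer filling and slowly inject several sites through a tip a few micrometres wide. Try 100–200 µM Rhod-2 AM in saline, followed by a 30-minute pause. Which site works better is unknown, so pilot both. In each genotype, require preserved flow and duct cytoplasm distinctly above uninjected levels, and discard injured cells or those with mitochondrial puncta.

Next, replace the bursts with continuous movies of equal length, averaged to about 1 Hz. Normal cells can swing spontaneously to around triple their resting brightness, so a burst may catch a peak or trough by chance. Check signal stability over your chosen duration.

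Normalise background-corrected traces to their interpeak level, then compare peak frequency and mean F/F₀ by animal. Note lumen width, as flow differences could mimic a genotype effect, and test inactive cells afterwards with local ATP.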